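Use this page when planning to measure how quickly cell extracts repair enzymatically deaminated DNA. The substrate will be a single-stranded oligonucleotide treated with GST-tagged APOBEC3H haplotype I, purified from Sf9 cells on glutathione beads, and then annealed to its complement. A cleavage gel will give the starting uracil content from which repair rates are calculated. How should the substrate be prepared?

This Sf9 fusion generates uracil while on its beads, but makes none detectable after elution.

1. Skip elution, or the extracts will have no measurable damage to repair.
2. Use newly loaded, washed beads, because refrigeration does not stop their activity from declining.
3. Incubate them with 100 nM oligonucleotide for two hours, then recover the DNA free of enzyme to stop editing.
4. Cut a portion with uracil DNA glycosylase and mild alkali, and run a denaturing gel. Complete conversion isn't assured, so use the measured cleaved fraction as your starting value.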